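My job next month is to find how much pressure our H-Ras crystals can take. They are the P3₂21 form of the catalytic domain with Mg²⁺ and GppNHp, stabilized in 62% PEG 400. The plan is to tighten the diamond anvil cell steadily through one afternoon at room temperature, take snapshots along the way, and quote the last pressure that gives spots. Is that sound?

I would end up quoting about 300 MPa and could miss half or more of the usable range. That is where these crystals stop diffracting under continuous compression, but after a night well below it they can still diffract nicely at 500 MPa and higher. My number would describe only that afternoon's schedule.

Why the night helps is an open question, and I needn't settle it to do this job. I'll park a crystal at about 200 MPa until morning, explore upward from there, and report the pressure history beside whatever limit I find.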